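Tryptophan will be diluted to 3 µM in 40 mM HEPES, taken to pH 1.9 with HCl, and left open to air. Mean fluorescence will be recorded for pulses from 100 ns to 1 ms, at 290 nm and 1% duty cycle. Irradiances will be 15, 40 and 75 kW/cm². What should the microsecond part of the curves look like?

Triplet carry-over between pulses is a natural worry, but at this duty cycle even the shortest gap is about 10 µs, several triplet lifetimes in air. The pH is more interesting, because it leaves two protonation forms of different brightness whose proportions light may change. In unbuffered acid, that is probably why tryptophan shows a 0.5–10 µs rise that masks its triplet.

Such masking requires proton exchange to be about as slow as triplet relaxation. This diluent already contains 40 mM HEPES, which even at pH 1.9 evidently cuts the exchange time to roughly 30 ns. The rise will be negligible, so expect an ordinary decay around 1–3 µs that deepens with irradiance.

1. Prepare and record the samples as drafted.
2. Fit all three curves together, with triplet, radical and slower dark-state terms.
3. Calculate the intersystem crossing rate using the fluorescence lifetime at pH 1.9.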